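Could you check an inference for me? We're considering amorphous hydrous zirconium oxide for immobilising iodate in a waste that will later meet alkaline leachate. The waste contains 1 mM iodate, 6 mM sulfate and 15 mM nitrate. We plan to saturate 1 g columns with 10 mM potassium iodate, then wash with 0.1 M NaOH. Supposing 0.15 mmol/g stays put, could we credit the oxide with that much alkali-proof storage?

You could credit it only for the solution you tested. Your plan fills the solid under one set of conditions and promises retention under another. Where a solute can bind in more than one way, its concentration and its competitors help decide which way it binds, and surviving a wash doesn't show that a site fills first.

Your test gives iodate a high concentration and no rival, while the waste offers a tenth as much alongside sulfate. You would overstate secure storage, and could describe as immobilised a load that alkali would almost entirely release.

The resistant iodate on this oxide isn't a set allowance per gram, or a set share. It appears after strong, pure loading and largely disappears with feeds like yours, probably in part because sulfate competes for those sites too. Expect about 0.1–0.4 mmol/g to bind and nearly all of it to wash out. Load fresh columns from the waste itself, at its own pH, until outlet and inlet concentrations agree. Rinse briefly, wash with 0.1 M NaOH until release is negligible, and measure the iodine left on the solid. Base any retention claim on that figure.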